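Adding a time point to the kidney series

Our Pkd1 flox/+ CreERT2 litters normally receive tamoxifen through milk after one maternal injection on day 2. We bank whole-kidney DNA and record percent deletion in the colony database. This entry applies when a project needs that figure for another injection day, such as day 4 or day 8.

1. Measure Pkd1 for every injection day, because measured deletion can fall tenfold or more within a week, far outpacing growth. The evidence is sparse, so pilot several litters.
2. Calculate percent deletion as 200 × (1 − R/R0), using sample (R) and wild-type (R0) digital PCR ratios of copies inside/outside the floxed region.
3. Confirm every age with a calibrated recombined-junction assay, because retained excision circles look undeleted.
4. Beyond week one, assume 1% or less and merge wells to 100 junction positives, because ratio noise swamps such low deletion.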